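How do you know that something belongs where you found it? Cell membranes carry small pits called caveolae, often right beside other pits coated with clathrin. Even a super-resolution microscope can blur a protein on a clathrin rim into the neighbouring caveola. You have to label the clathrin and see whether the association holds away from it.

Or take neuromelanin, a barely soluble brain pigment. Its first extract is rich in compounds that were only loosely attached, and their spectral peaks get attributed to the pigment until further extractions wash them away. Both methods mistake closeness for belonging. Now to your plan.

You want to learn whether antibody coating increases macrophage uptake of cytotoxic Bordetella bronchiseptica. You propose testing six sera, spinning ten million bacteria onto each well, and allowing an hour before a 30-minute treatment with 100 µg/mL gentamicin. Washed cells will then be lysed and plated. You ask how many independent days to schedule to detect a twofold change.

Your count also accepts association as proof of residence, and so will absorb whatever persists at the boundary. Surviving surface bacteria are your clathrin-rim protein, and your internal population, possibly 0.01% of input, is as easily overshadowed as the little pigment that dissolves. Uptake would be overstated, and an effective serum could look useless. Extra days would only measure that bias more precisely.

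Schedule a dose titration first, because you can't label a colony's origin or rinse off every adherent bacterium. The evidence is slim, but a 30-minute kill can require 1 mg/mL, ten times what enteric protocols use. Test the full inoculum, coated and uncoated, at 0.25, 0.5, 1 and 2 mg/mL without macrophages. Wash, plate everything, and keep the lowest dose that dependably leaves no colonies. Then run three pilot days with no spin, to spare the macrophage membranes, and size the experiment from their variation.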